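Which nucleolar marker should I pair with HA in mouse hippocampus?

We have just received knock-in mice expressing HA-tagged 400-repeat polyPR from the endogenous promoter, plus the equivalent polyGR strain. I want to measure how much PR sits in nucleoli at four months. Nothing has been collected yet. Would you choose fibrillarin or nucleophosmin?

Either marks nucleoli, but expect no PR signal to overlay. Unlike short, overexpressed polyPR, this form can be undetectable with both HA and PR antibodies, even when polyGR stains.

Freeze some tissue unfixed. Confirm transcripts by quantitative RT-PCR between a shared upstream exon junction and HA. Confirm protein by sandwich immunoassay on lysate denatured in RIPA with 2% SDS, including wild-type and GR controls. Evidence is limited, so pilot both stains, measuring overlap only above wild-type background. Positive lysate with blank sections means the protein is expressed and its localization is unknown.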